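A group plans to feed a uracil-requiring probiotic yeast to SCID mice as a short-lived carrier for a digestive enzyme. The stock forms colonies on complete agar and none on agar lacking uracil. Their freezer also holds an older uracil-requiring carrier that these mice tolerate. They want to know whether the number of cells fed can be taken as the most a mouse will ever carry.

The usual approach reads the blank plate as proof that the yeast cannot divide. That test detects revertants, but it samples only zero and abundant uracil, and a mouse may supply something in between.

Consider how the counts arise. A simple model gives the growth rate at concentration C as g = gmax × C/(K + C), where K is the concentration supporting half-maximal growth. At zero, g is zero. With excess uracil, g approaches gmax. K drops out of both answers, so strains with very different needs give identical plates.

At trace concentrations, however, g is roughly gmax × C/K. A strain with a tenfold lower K then grows about ten times faster, without reverting. Even one doubling every four days gives eightfold expansion in twelve days if nothing removes the cells. Because C in the mouse is unknown, you need a tolerated strain as a yardstick. The procedure follows:

1. Wash the new and older carriers twice in uracil-free medium.
2. Inoculate duplicate cultures at equal, low density, with zero uracil and twofold steps from 0.25 to 512 µM.
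3. Count cells at a fixed time, before supplemented cultures saturate. Run three independent experiments.
4. Plot counts against concentration. Record where each strain first exceeds its zero control and where it plateaus, extending the range if needed.
5. If the new carrier starts growing at low micromolar levels, or far below the older one, assume slow replication in mice. Choose the more stringent strain if non-replication is essential.
6. Pilot the actual dose in SCID and wild-type mice for at least four weeks, with humane endpoints. Follow inflammation and viable counts, including the second week. Calculate net doublings as log2(recovered/inoculated), remembering that shedding hides growth.
7. Reculture recovered yeast with and without uracil. Expansion by cells that still require it points to rescue.

No safe cutoff is validated. This reasoning draws on limited experience with Toxoplasma, so yeast needs its own measurements.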